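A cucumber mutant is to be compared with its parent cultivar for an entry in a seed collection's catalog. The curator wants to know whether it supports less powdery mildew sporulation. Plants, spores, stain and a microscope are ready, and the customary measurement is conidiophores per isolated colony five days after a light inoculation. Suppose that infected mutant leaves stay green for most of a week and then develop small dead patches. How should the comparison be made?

A conidiophore count records only what the fungus has produced by harvest, at the dose applied. A defense that takes effect afterward leaves no mark on it. Equal early counts therefore need not imply equal sporulation later.

Arabidopsis edr2-6 infected with Golovinomyces cichoracearum is the known example. With sparse inoculum, its lesions appear near day seven, and fungal growth looks normal through day five. With heavy inoculum, lesions appear near day four, and by day seven conidiophore density is about a fifth of that on wild type. The early assay probably ends before tissue death can deprive the fungus, although slow defenses might instead reduce sporulation by day seven at either dose. The procedure follows from these points.

1. To cover both explanations, increase the dose and postpone the harvest together. The advantage is not established in cucumber, so take about 100 conidia/mm² and day seven as initial values.

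2. Because the count depends on how many spores land, inoculate mutant and parent together and verify the density on agar-coated coverslips among the plants.

3. Because crowded colonies merge, leaf area must replace the colony as the denominator. Stain the day-seven leaves with trypan blue and count mature conidiophores in five random fields of 0.16 mm² on each of ten or more leaves per genotype. For each leaf, density equals the total count divided by 0.8 mm².

4. Because the fields must represent the whole leaf, retain those that are necrotic or empty. Omitting them would measure only the places where the fungus succeeded.

5. To learn whether the change helps, run the customary assay alongside, at about 1 conidium/mm² with per-colony scoring on day five, from the same batch of plants and spores.

6. Because the two assays have different units, reduce each to a ratio, R = mutant mean / parent mean.

When R is clearly lower in the heavy, late assay, catalog the mutant as having resistance that the customary measurement overlooks.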